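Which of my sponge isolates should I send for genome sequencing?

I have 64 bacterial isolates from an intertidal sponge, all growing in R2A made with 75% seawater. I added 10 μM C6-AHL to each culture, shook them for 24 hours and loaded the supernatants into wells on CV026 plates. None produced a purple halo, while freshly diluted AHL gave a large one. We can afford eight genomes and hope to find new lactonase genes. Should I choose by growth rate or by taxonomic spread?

Best answer: Hold the order, because these plates cannot tell you which isolates degrade AHL. Seawater R2A can abolish the CV026 response to 10 μM C6-AHL with no cells in it, as can seawater casamino acids medium. Your fresh standard only shows that the reporter and stock work. To check your batch, shake AHL in sterile medium for 24 hours and plate it. A strong halo would clear the medium of blame.

Otherwise, keep R2A for growth and move the AHL incubation into phosphate-buffered saline (PBS). Buffering the R2A may not be enough, since the cause could be either alkaline ring opening or interference with the reporter.

1. Confirm that AHL incubated in sterile PBS under your assay conditions gives a strong halo.
2. Grow each isolate until turbid. Spin 0.5 mL at 7,000 × g for 5 minutes, remove all the medium and wash once with PBS.
3. Resuspend in 0.5 mL of 1× PBS containing 10 μM C6-AHL.
4. Shake at 30°C and 150 rpm overnight, up to 24 hours, alongside cell-free PBS with and without AHL.
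5. Check that the final pH is below 7.5, then pellet the cells.
6. Overlay LB agar with 5 mL of 0.7% soft agar containing overnight CV026 diluted 1:100. Load equal supernatant volumes into 6 mm wells and read after 24 hours at 30°C.
7. Count missing or smaller halos only if the incubated AHL control is clearly purple.
8. Retest hits with cells killed at 100°C for 15 minutes. Persistent loss suggests adsorption or heat-stable activity.
9. Confirm depletion by ethyl acetate extraction and LC-MS. Percent loss is 100 × (1 − sample signal / incubated control signal).

Then choose a taxonomic spread of confirmed, heat-sensitive hits. Keep the negatives frozen, because pelleting discards secreted enzymes and PBS can stress salt-dependent strains.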